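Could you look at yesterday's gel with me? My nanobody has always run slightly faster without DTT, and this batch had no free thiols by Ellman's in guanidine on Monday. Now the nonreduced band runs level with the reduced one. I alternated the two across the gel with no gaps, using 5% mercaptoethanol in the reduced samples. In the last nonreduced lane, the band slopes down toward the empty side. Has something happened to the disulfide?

The disulfide is probably fine. My bet is that mercaptoethanol diffused sideways from the neighbouring lanes and reduced your nonreduced samples during the run. The sloping band is the giveaway: the edge beside a reduced lane was reduced and ran slower, while the edge facing the empty side stayed oxidized.

I'd rerun it like this:

1. Prepare fresh nonreduced samples in loading buffer that has never seen reductant. Add about 20 mM N-ethylmaleimide before heating to block stray thiols.
2. Leave at least two or three lanes between reduced and nonreduced samples, filled with reductant-free 1x loading buffer to keep the bands straight. Start the run promptly, in fresh running buffer without antioxidant.
3. Reduce the comparison sample with 50 mM DTT, as it tends to cause less trouble next door than 5% mercaptoethanol, which is about 700 mM. A 15% gel will help resolve the small shift.
4. Include an older, trusted batch among the nonreduced samples if you have one.

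If the faster band returns, carry on using the batch. If neither batch shifts, suspect contaminated loading buffer or poor resolution. If only this batch still runs slowly, repeat Ellman's in guanidine with a cysteine standard. About two thiols per molecule would indicate an open disulfide, in which case check for reductant in any buffer used since Monday.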